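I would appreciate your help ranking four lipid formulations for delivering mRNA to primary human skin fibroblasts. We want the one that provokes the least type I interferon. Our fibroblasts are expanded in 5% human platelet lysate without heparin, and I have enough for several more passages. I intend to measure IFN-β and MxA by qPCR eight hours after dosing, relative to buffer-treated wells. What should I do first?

First establish whether your buffer wells are resting. Platelet lysate can switch on IRF3, IFN-β and MxA in glioblastoma cells, with signalling even at 2.5%. Whether fibroblasts follow is uncertain, but a raised background could make every formulation look gentle. Passage some cells two or three times in 10% fetal bovine serum (FBS). Measure phospho-STAT1 and both transcripts in undosed cells from each medium at equal density, calculating 2^(−ΔΔCt) against FBS throughout. If lysate reads higher, rank the formulations in FBS, once those cells are consistently quiet and respond to transfected poly(I:C).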